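When you map gene expression with a Flp driver and the Ai65F mouse reporter, you expect tdTomato only where Flp has acted. Yet many blood vessels in the esophagus, stomach, colon, bladder and trachea show tdTomato without any Flp. The evidence is consistent but unquantified imaging. Treat such labeling as probable background before invoking current or developmental expression. A leaky stop cassette is one guess at the cause.

This background occurs in young adult homozygous Ai65F mice, and single-copy mice carrying TRPA1-FlpO also show labeled vessels. Whether it extends to other ages or every colony isn't established. Skin vessels occasionally show it, while lung, cochlea and the central nervous system are essentially spared, although the evidence for skin, lung and cochlea is anecdotal.

The cross can also report well in one tissue and miss most target cells in another. With heterozygous TRPA1-FlpO, Ai65F labels nearly all neurons that respond to the TRPA1 agonist allyl isothiocyanate (AITC) in intact vagal ganglia. In dissociated cultures, it labels about half of vagal responders but only about one in seven from dorsal root ganglia (DRG). Responders are similarly common in intact DRG, arguing against a culture artifact there. Switching to FLTG, another ROSA26 reporter, leaves DRG labeling sparse. Too little Flp is one guess at why. How far this extends to other drivers isn't established.

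Trusting a labeled neuron is still reasonable in both ganglia, because eight or nine in ten respond to AITC. For your own cross, validate each tissue.

1. Image the same organs in mice with and without Flp, matching reporter copy number and imaging settings. Include wild-type tissue for autofluorescence.
2. Attribute to the driver only labeling that the reporter-only mice lack. The comparison is working when it separates shared signal, such as vessels, from cells labeled only with Flp. It cannot reveal true expression in vessels that carry background.
3. Test both labeled and unlabeled cells for transcripts or agonist responses, in intact tissue where possible, using 100 µM AITC for TRPA1. The reporter is working if most labeled cells test positive and few positive cells lack the label.
4. If many positive cells lack the label, use a second reporter to see whether the shortfall is specific to Ai65F.

If these checks confirm missed cells, try a homozygous driver, although its benefit here isn't established, and repeat step 3 before reading unlabeled cells as negative. If vessels are labeled only with Flp, pursue the signal as driver-dependent. If they are labeled in both groups, leave them off your expression map unless an independent assay detects expression there.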